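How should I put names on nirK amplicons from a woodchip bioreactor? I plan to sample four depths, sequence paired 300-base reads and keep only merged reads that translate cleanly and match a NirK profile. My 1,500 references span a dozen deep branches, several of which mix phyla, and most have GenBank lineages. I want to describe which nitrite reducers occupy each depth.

Best answer: Off-target amplification is the usual fear with functional genes, but your translation and profile filters deal with that.

Look instead at those mixed branches. Your sequences are grouped by one history, while their labels record another. A classifier that requires repeated votes to agree is likely to struggle whenever close matches carry unrelated names, since support gets divided even when the query clearly belongs among them.

Here, a nirK read could match one branch well and still have its bootstrap votes split among that branch's host phyla. You would get too few names, and might describe a depth as full of unknown organisms when its genes are of a familiar type.

This is probably why plain lineages leave many OTUs of another nitrite reductase gene, nrfA, classified only as Bacteria. The remedy there is to write the gene clade into every rank, and it is worth testing for nirK. Assign each reference copy to a supported clade on a protein tree, marking doubtful ones as unassigned. Format the lineages as `CladeA_Bacteria;CladeA_Phylum;` and so on down to genus. Cluster with OptiClust at 97%, since greedy clustering can coarsen the names for diverse genes. Then classify against the same references with and without prefixes, starting at a bootstrap cutoff of 50. If divided votes are the trouble, unnamed OTUs should gain clades. Measure errors on held-out references, and report each clade with its deepest supported taxon.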